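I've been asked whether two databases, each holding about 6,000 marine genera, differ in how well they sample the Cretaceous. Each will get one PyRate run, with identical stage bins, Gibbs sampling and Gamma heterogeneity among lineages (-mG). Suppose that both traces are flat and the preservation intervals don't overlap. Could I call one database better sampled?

I'd be judging a gap between runs against the scatter within them. That scatter omits whatever each run holds constant. Two MRI estimators of nerve fibre radius can each repeat well and still disagree about the same tissue. My two chains might similarly disagree about the same database, so I could crown either one by accident.

I couldn't make the claim. At this scale, Gibbs with -mG can converge falsely, probably through poor mixing, leaving stable runs with very different preservation rates. Without -mG, it gives practically the Metropolis-Hastings answer. I'll omit that option, noting that lineage differences are ignored, and run ten age-randomised replicates per database to effective sample sizes above 200. I'll compare databases only once each one's replicates agree bin by bin.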